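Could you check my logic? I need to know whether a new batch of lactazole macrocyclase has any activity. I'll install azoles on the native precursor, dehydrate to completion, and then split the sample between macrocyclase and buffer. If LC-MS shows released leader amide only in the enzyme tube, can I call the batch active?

Your dehydration runs with nothing drawing off its product, and an upstream step that gets ahead can spoil an intermediate. In alcohol-producing microbes, a faster aldehyde-making enzyme can yield less, possibly because aldehyde builds up.

Here all five free serines will react despite the azoles, so your main ring will be Dha4-lactazole, 18 Da below native. Supplying macrocyclase alongside dehydratase, after the azoles, would put it 18 Da above.

That misleads only when the conclusion depends on which ring forms. You are asking whether closure happens at all, and the overdehydrated peptide also releases leader amide on closing. Run it as planned, and if leader appears only with enzyme, call the batch active.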